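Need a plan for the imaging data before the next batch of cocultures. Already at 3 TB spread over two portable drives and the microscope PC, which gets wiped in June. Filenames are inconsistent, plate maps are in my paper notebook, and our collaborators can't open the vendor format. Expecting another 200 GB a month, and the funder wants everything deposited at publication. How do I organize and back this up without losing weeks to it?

Back up first. This week, copy all three sources unchanged to institutional storage, verify checksums with rclone, and keep a second copy elsewhere. Ask for 10 TB, which covers nearly three years. Scan your plate maps too.

Don't rename old files. Make one spreadsheet linking each experiment's ID, date, file path, conditions and plate map. For new work, use one dated folder per experiment containing read-only raw data, analysis and a CSV plate map, with automatic nightly backups.

Collaborators can probably open the originals in Fiji with Bio-Formats. Otherwise, batch-export OME-TIFF copies as needed.

Plan on depositing in the BioImage Archive, and base your spreadsheet columns on its REMBI metadata guidelines now. Allow about two working days plus copying time, and test a restore before June.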